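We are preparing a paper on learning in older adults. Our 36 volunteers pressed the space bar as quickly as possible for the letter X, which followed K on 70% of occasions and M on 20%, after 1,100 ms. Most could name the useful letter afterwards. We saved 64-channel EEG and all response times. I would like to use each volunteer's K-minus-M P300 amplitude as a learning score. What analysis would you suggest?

Compare K with M at equal response times, and fast K with slow K, before calling this a learning score. A careful volunteer may know that K predicts X yet wait for X anyway, producing little enhancement.

Use correct detections and mean parieto-occipital amplitude at 300–600 ms, keeping session halves and awareness groups separate. Match each M trial to that volunteer's nearest unused K trial with a response time within 5 ms, then average K minus M. Repeat with 10 and 15 ms limits. Next, pair their fastest and slowest thirds of K trials and average fast minus slow. Plot both against the raw difference, bootstrapping whole volunteers for intervals.

If equalising speed removes the enhancement and splitting by speed restores it, your score reflects use of K, so assess knowledge by asking which letter predicts X. If it withstands every limit, you have support for sensitivity beyond speed. Other groups report inconsistent results, so confirm this in your sample, and check that a few volunteers aren't supplying most pairs.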